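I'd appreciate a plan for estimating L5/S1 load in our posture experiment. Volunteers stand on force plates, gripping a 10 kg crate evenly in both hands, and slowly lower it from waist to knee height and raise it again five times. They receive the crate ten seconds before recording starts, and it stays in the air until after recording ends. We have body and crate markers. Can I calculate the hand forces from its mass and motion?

Yes, that calculation suits your experiment. It causes trouble when a table or shelf bears part of the weight, in the first and last quarters of a pickup-to-placement movement. Spinal peaks there can be overstated by up to about a quarter and drawn towards the contacts. Your crate is airborne for the entire recording, so the hands support it fully in every frame.

Go ahead as follows.

1. Filter the crate's marker positions and differentiate twice to obtain its acceleration, a.
2. Apply F = −(m/2)(a − g) to each hand, with m = 10 kg and g the gravity vector. When the crate is still, this is about 49 N downwards per hand.
3. Run your usual inverse dynamics and joint load analysis, and take the peak from each complete repetition.

Experience with modelled hand forces differs among labs, so keep the routine quality check. The peak and root-mean-square vertical pelvis residual should each be below 5% of the corresponding value for net external force. You have no surface transfer that would call for instrumented handles.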